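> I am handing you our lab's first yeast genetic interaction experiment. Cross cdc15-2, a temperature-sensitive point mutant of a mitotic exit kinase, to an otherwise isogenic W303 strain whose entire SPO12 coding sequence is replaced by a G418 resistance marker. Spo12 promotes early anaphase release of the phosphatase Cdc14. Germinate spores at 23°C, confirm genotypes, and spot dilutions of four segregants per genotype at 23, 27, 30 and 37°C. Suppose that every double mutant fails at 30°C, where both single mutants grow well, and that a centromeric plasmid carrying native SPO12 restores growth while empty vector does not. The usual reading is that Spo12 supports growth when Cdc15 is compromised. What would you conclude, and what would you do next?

Before accepting the usual reading, I would ask whether the double mutants differ from their siblings in anything besides the two intended mutations.

A background mutation could have entered with either parent, but the strains are isogenic and all four double segregants behave alike. A linked mutation could survive that argument, as could an effect of the resistance cassette on a neighbouring gene. Replacing a whole coding sequence can also remove overlapping regulatory DNA. However, the plasmid restores growth while the cassette and any linked changes remain in the chromosome, which makes those explanations very unlikely. The empty vector accounts for plasmid selection and the marker.

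Could the rescue merely be suppression by excess Spo12? I know that extra SPO12 can suppress mitotic exit mutants, so this deserves thought. But a centromeric plasmid with the native gene gives close to normal dosage, and the defect appeared upon removing that same gene. Loss and restoration agree, with no need for a second explanation.

Temperature affects all of cell physiology as well as the mutant kinase, yet the deletion alone grows well at 30°C, as does cdc15-2 alone. Failure of the combination is therefore much more than two modest growth defects added together. Germination at 23°C and spotting established cultures also separate this result from a germination problem.

None of these alternatives holds up, so I would conclude with high confidence that Spo12 supports growth when Cdc15 is compromised, and that the two mutations show a conditional synthetic growth defect. This fits Spo12's known role in early Cdc14 release becoming critical when later mitotic exit signalling is weak, although growth alone does not demonstrate that mechanism or a physical interaction.

Go ahead with the experiment as designed and report that conclusion. Next, I would shift synchronised cultures of the four genotypes to 30°C and follow spindles and Cdc14 localisation. I expect the double mutant to accumulate in late anaphase with long spindles and largely nucleolar Cdc14, while both singles complete division.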